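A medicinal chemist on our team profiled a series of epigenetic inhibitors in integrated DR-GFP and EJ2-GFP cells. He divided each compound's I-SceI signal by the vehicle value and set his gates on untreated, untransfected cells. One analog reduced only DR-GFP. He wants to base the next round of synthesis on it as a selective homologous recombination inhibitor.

His only nuclease-free cells never received a compound. They cannot show whether the analog itself raises GFP, which could disguise inhibition in EJ2-GFP as selectivity. This effect has little documentation, so it needs a direct check.

Before synthesis, he should test every analog and vehicle in both lines without I-SceI, preserving concentration and timing. Flat background leaves his ratios usable. Any appreciable rise calls for retesting with linearized, non-replicating reporter plasmids, normalized to a transfection marker and to intact plasmids under the same treatment. He can then judge which scaffold is selective.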